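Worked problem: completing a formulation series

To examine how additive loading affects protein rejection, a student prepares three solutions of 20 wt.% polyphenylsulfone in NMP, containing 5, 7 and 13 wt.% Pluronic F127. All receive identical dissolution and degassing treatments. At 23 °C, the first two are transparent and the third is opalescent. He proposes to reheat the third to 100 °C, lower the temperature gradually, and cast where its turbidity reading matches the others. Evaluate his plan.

The scan will find no clear point. Adding F127 lowers the temperature above which the solution separates, and at 13 wt.% the two-phase region covers everything from 20 °C until NMP boils. He should stopper that flask, homogenize it by chilling near −16 °C, and bring it back to ambient temperature with no heating. Separation lags well behind the temperature change, leaving a clear, metastable dope for immediate casting. The minimum cold hold is unknown, so he should start with overnight and extend it if haze persists. The other two solutions need no chilling.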